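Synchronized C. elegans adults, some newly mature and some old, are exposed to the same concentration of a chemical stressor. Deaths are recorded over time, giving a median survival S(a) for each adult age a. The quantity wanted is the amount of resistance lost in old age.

Survival depends on absorbed dose and on defenses. Either may change with age, so S can rise to a peak at age p. Then

S(1) − S(12) = [S(p) − S(12)] − [S(p) − S(1)].

The usual endpoint difference thus equals the decline minus the early gain. On acute juglone, p can be near day 3 and the gain can exceed the decline, reversing the sign. Therefore, sample days 1, 3, 5, 8 and 12, locate p, and report S(p) − S(12). Uptake's contribution is untested, so cross-check with paraquat and heat. Because laboratories disagree about the early gain, pilot your own conditions.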